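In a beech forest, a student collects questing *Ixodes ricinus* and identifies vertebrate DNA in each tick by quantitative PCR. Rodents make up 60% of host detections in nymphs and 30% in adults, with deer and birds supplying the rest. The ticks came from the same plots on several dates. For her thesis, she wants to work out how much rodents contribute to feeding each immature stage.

Begin with how DNA gets into the sample. A larva feeds and molts, so a questing nymph carries remnants of one meal. The nymph feeds and molts again, but remnants within its midgut cells can persist. The adult can thus reveal either meal, both or neither, and the larval one may appear about as often as the nymphal one. Even a single host must be recorded as "larval or nymphal meal, stage unresolved," regardless of signal strength or expected preference.

Next, build the shares. Template is scarce, so test each extract three times. Two meals allow two hosts per adult, so accept both once controls are clean and cross-reaction is excluded. A third host, or a second in a nymph, calls for checking contamination or interrupted feeding. For each stage, divide a host's detections, counted once per tick, by all host detections. Apply no correction for blood DNA content, which does not reliably predict detection.

Let L be the rodent share in questing nymphs, which estimates their share of detected larval meals. Let N be their share of nymphal meals, and f the fraction of adult detections left from larval meals. With comparable cohorts and detectability, the adult share is approximately a mixture:

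A = fL + (1 − f)N, so N = (A − fL)/(1 − f).

Reading 30% as the nymphal share silently assumes that f is zero. With A = 0.30 and L = 0.60, N falls to 0.20 at f = 0.25 and to zero at f = 0.50. Larger values give negative shares and are excluded. Rodents matter less to nymphs than to larvae throughout, but showing that they feed nymphs at all requires independent evidence, such as nymphs taken from trapped rodents.

Finally, compare detection rates and shares among dates, since uneven DNA decay can mimic changed feeding. Support for carryover is sparse and inconsistent between laboratories, so she should verify it in adults reared on a different blood at each stage.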